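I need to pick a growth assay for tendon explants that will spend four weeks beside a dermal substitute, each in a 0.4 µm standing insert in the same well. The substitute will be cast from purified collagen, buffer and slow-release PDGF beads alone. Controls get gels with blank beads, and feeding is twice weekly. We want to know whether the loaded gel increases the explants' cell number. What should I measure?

Two compartments sharing a floor for a month make me pause, because a total can't tell resident cells from arrivals. With living skin models, fibroblasts can show up in the other insert after about three weeks and blanket its contents. The evidence across labs is uneven, and with such a model I'd check separation before trusting a DNA figure.

But that takes a source of cells, and this recipe has none. Collagen, buffer and beads can't send out fibroblasts. The tendon is the only living thing in the well, so even a layer of spindle cells on its surface must be its own.

Total DNA will do. I'll weigh and randomise the explants at the start, digest them with papain on day 28, and compare DNA per starting weight between loaded and blank gels.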